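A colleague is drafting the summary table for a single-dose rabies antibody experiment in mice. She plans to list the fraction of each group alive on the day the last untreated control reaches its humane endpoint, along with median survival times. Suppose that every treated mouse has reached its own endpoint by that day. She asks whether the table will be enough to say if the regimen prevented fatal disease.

Counting on that day can mislead when treated mice are still alive, because in some lyssavirus infections one antibody dose can put off death until weeks later. That outcome varies from lab to lab, which is why survivors need checking to around day 100. In her case, however, every treated animal has already reached its endpoint. No outcome remains open, and further time could not change the count. She should prepare the table as planned and state that this regimen did not prevent fatal disease.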